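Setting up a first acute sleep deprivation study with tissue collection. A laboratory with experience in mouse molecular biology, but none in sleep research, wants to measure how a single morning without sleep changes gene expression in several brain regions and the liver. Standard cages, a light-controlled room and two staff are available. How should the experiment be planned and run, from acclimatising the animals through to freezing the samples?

I'd use six hours of gentle handling from lights-on (ZT0 to ZT6), with undisturbed controls killed at the same time of day, since the clock alone changes many transcripts, especially in liver.

1. Obtain ethical approval and plan for about eight mice per group per sex studied, such as C57BL/6J aged 10 to 12 weeks. Run four deprived and four controls per morning.
2. Acclimatise for two weeks on a 12:12 cycle at 22 to 24°C. House singly for the last week if permitted, or use pairs and treat the cage as the replicate. Avoid cage changes in the final three days.
3. Habituate all mice to brief daily handling for five days, randomise them, and practise the dissection beforehand.
4. Keep controls away from the noise under matched lighting, ideally on video.
5. Watch deprived mice continuously, swapping staff hourly. When one settles to sleep, offer a novel object, tap the cage or disturb the bedding, using a soft brush last. Log interventions and expect the final two hours to be hardest.
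6. Leave water and chow available. Deprived mice may eat extra or lose weight despite the chow, and either can alter liver and hypothalamic expression. This varies between setups, so pilot it first, weighing the chow and comparing each mouse's ZT6 weight with its own on two baseline days. If they eat extra, match intake or remove food from both groups at ZT0. If weight falls, matching intake isn't enough, because waking burns more fuel. Add an undisturbed group fasted to a similar weight loss to flag hunger-responsive genes, and check that they still sleep.
7. Alternate groups for collection between about ZT5.5 and ZT6.5. One person keeps the remaining mice awake while the other works next door, killing each by an approved rapid method within two minutes of disturbing its cage. Save trunk plasma for corticosterone.
8. Freeze whole brains in isopentane chilled on dry ice and a piece of the same liver lobe in liquid nitrogen, within five minutes. Store at minus 80°C and punch regions from frozen slices later. Fresh dissection on ice suits large regions if you are quick.

Balance groups across RNA extraction batches. Before sequencing, confirm by qPCR that cortical Homer1a, Arc and Fos rose, using Homer1a-specific primers because the long Homer1 isoforms respond little.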